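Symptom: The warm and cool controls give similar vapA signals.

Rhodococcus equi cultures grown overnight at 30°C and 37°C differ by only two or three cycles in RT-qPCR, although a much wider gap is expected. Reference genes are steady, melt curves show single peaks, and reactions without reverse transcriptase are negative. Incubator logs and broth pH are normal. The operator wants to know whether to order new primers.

Regrow the controls in glass, from the starter onward, before changing the assay. Some plastic vessels induce vapA at 30°C strongly enough to erase most of the temperature contrast. New primers would simply measure the same elevated RNA.

1. Amend the worksheet to require glass. Wording such as "vented flask" invites the use of disposables.
2. Shake overnight starters at 200 rpm and 30°C in brain heart infusion near pH 7. There is no need to make the broth alkaline.
3. Adjust to an OD600 of 0.1 in loosely capped glassware, using 3 ml per 16 mm tube or 25 ml per 250 ml flask. Run three independent cultures at each temperature.
4. Collect cells at a common growth phase chosen from a pilot curve. Verify that the broth has not acidified, limit plastic contact to brief centrifugation, and stabilize RNA without delay.
5. Convert each gene's result to Q = A^(Cq in 30°C glass − Cq in the sample), where A is its measured per-cycle amplification factor. Divide the vapA value by the geometric mean for stable references such as gyrB and gapdh.
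6. Confirm a gap of around two orders of magnitude, setting local limits from your replicates. At 30°C, a little transcript is normal, but a VapA immunoblot band is not.

Where glass is impractical, qualify each plastic lot by growing cultures in several of its tubes beside glass at 30°C, with fill and agitation matched. Use only lots that agree within replicate variation, and note their numbers. Switching supplier or polymer is unreliable, as is solvent washing, and one product can vary between lots. Autoclaved or siliconized polypropylene, or PTFE, may work but needs the same check.

The effect appears to involve the vessel surface, but evidence is sparse and its size in flasks or exponential cultures is unknown. Including your original vessels in the repeat will show whether they were responsible.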